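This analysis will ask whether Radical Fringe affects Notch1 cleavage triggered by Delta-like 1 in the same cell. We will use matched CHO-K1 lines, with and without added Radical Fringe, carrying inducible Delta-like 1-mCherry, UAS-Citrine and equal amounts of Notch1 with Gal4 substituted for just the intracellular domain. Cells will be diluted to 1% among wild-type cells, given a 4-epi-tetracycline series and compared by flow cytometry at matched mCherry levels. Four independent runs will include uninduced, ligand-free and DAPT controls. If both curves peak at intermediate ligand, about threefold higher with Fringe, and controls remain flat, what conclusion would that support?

One consideration is whether the Gal4 substitution could create activation that natural Notch1 lacks. Ligand binding, Fringe modification and the regulatory region guarding cleavage are all extracellular, and the transmembrane cleavage site is retained. Losing the intracellular domain could alter trafficking or turnover, and hence signal size, but both lines carry equal amounts of the same receptor. To explain the result, the substitution would have to create a response dependent on both ligand and Fringe, which is unlikely. Flat controls also exclude appreciable spontaneous cleavage.

Signalling between engineered cells is the other consideration. At 1%, only roughly 6% should have an engineered neighbour by chance, too few to shift the bulk population. Sisters do touch after division, and their contribution would grow over several days, so harvest should fall within about one cell cycle, leaving little time for sister contact to yield mature Citrine.

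With that timing, the result would support the conclusion that Radical Fringe enhances Notch1 cleavage triggered by Delta-like 1 in the same cell, raising peak reporter output about threefold at matched ligand levels. The decline at high ligand is consistent with cis-inhibition persisting in both lines. The threefold figure describes the reporter and need not equal the change in cleavage rate or natural target gene expression.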